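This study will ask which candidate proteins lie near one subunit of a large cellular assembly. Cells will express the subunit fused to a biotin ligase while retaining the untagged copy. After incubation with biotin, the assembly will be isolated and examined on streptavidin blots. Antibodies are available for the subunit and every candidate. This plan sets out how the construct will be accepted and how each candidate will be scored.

The customary analysis expects the fusion to dominate and scores unlabeled candidates as distant. It overlooks differences in how readily proteins accept biotin, which can outweigh proximity even for the bait. We will instead use the rough relation signal ≈ local amount × proximity factor × biotin acceptance.

First, we will record whether each protein, including the bait, has been labeled well by any nearby ligase. For a bait known to be a poor substrate, we will predict a weak fusion, little or no endogenous signal, and stronger neighbors. Otherwise, a dominant fusion will be our provisional expectation.

Second, ligase-only cells will be processed in parallel to establish background, including naturally biotinylated carboxylases.

Third, strips from a single wide blot will be probed separately with streptavidin and antibodies, then realigned. Proteins seen only by antibody will be scored as present without detectable labeling.

Fourth, we will accept a correctly localized construct that labels other proteins above background, however faint its own band. A complete lack of labeling will prompt checks of expression, enzyme activity and biotin supply.

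Fifth, every expected partner that is faint, missing or masked by the fusion will be made a bait. No candidate will be rejected from the first blot, because that blot cannot distinguish a distant protein from an unreceptive one.

Sixth, both directions will be scored together. Strong, specific labeling in either will support proximity. A new bait that labels the original well, while labeling itself and its endogenous counterpart weakly, will be classed as a probable poor substrate. Where self-labeling is good, we will also consider tag placement and abundance. Pairs negative both ways will be reported as inconclusive.

The precedent for a faint bait with strong neighbors, Dictyostelium γ-tubulin, is qualitative, so we will test for this behavior without presuming it. Intensities will not be reported as distances, affinities or proof of direct binding.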